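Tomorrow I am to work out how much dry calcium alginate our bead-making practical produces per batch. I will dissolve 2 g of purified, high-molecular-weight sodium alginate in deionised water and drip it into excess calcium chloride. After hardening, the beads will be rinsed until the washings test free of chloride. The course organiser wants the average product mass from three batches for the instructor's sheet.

Anyone's first move would be to dry the beads and weigh them. Is there a reason for me to do more? I would hesitate with a crude pellet from a very dilute sugar kelp extract, where fucose exceeds mannuronic acid and the weight probably makes the alginate yield look too generous. There I would want washed and unwashed samples analysed beside a known alginate.

Here I am starting with purified polymer in deionised water. No fucoidan or other seaweed material is available to join the gel, and rinsing takes out the free salt. Long alginate chains also gel readily in excess calcium. What remains after drying is the very substance I was asked to measure.

I will collect all the beads from each batch in a tared dish, dry them to constant mass, cool them in a desiccator and subtract the tare. The bound calcium is part of the product, so it needs no deduction.

I will put the mean and range of the three weights on the sheet as grams of calcium alginate per batch.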